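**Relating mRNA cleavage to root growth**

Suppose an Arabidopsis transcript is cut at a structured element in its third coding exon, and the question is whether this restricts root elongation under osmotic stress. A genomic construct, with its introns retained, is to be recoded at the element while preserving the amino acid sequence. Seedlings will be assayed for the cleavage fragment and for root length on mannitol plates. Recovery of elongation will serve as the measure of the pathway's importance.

Prepare a second construct with a small in-frame deletion in the element, and assay it beside the recoded one. Choose a mannitol concentration at which rescue is clear but not saturated, so that a difference can show.

The extra construct is needed because removing one RNA signal can introduce another. A synonymous edit of the budding yeast BDF2 hairpin leaves no detectable Rnt1p cleavage product, yet supplies a new 3′ splice site that is used. In 0.6 M NaCl, it rescues cells lacking BDF1 less than a four-codon deletion does. This is a yeast finding and has not been established for the plant gene, but the retained introns provide the upstream 5′ splice site that such splicing requires.

During design, check the edit and its flanks for new 3′ splice motifs following a pyrimidine-rich tract. New junctions can be found by sequencing RT-PCR products that extend from before the 5′ splice site to beyond the edit.

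Unequal rescue signals an effect peculiar to one construct, without revealing which. Adopt the recoded line when it agrees with the deletion, and otherwise decline to treat its weak rescue as evidence against the pathway.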